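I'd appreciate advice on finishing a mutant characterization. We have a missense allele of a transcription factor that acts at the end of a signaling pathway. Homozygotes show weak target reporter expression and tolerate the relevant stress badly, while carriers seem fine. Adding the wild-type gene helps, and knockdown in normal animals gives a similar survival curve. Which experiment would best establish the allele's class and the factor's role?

Most people would add another rescue line or repeat the survival curves. Neither distinguishes an inactive protein from one that represses constantly because it cannot answer the signal. Both can be masked by wild-type protein, and both prevent protective induction.

Your best experiment is knockdown in the homozygous mutant. Run wild type and empty-vector controls in parallel, check depletion, and read the reporter independently of survival. Restored expression means that the mutant product is doing the damage. The animals may stay as stress sensitive as a null.

Then obtain two nulls. If your allele is worse than the homozygous null both when homozygous and when placed over a null, it has a harmful activity. If it is never worse and effective knockdown does not revert it, call it loss of function.

For the factor's role, compare endogenous targets in nulls and wild type before and after stimulation. Also cross a null into an upstream pathway null. Lost induction in the single mutant, plus restored basal expression in the double, supports a repressor-activator switch. Adding back the factor should reverse that restoration.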